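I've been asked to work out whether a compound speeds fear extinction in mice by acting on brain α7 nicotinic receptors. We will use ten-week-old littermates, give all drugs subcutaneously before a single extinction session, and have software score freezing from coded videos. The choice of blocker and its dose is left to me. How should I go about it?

Most people would worry first about subjective scoring, but software working on coded videos takes care of that.

The weaker link is that I'm putting an inhibitor in one compartment and counting on it to act in another. Anything that filters traffic between them can make a sensitive target appear resistant. I'm reminded of algae given two dyes at once: many of their vesicles pick up only one, probably because the cell wall detains the other. Adding two things together doesn't mean they arrive together.

My filter is the blood–brain barrier. If the compound passes and the blocker mostly doesn't, extinction will stay fast, and I'll go hunting for another mechanism for no good reason.

So I can't treat the habitual choice, methyllycaconitine, as a strong test. At 10 mg/kg it may occupy only about 16% of brain α7 receptors, and a failure to block would leave the question open. That estimate is thinly supported and other labs' results vary, so I'll check for myself.

I'll choose by forebrain occupancy, measured by radioligand binding in four separate mice per dose at the session's timing. My leading candidate is NS-6740, which should approach 98% at 10 mg/kg. If it does, and inhibits our compound's α7 currents in vitro, I'll give it ten minutes before a low effective dose. I'll also require that it blocks a known α7 agonist and doesn't alter freezing by itself.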